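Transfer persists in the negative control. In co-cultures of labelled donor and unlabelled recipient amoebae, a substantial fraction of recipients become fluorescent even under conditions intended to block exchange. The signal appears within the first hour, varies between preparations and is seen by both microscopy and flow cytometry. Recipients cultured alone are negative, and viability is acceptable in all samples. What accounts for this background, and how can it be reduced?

Assuming the label is a dye, the likeliest cause is carryover or leakage from the donors, which fits the rapid onset and variation between preparations. Next is ingestion of labelled debris or vesicles, which even healthy cultures shed. Donor fragments or whole donors stuck to recipients may also contribute, or the block may be incomplete.

To separate these, incubate recipients for an hour with the donors' final wash and with medium conditioned by donors for an hour, each with and without high-speed centrifugation. A positive wash indicates carryover, while positive conditioned medium alone indicates release. Signal removed by spinning is particulate. Also mix cells on ice and analyse immediately to reveal doublets and transfer during handling.

For soluble dye, lower the loading concentration, wash three times, rest donors for 30 to 60 minutes and wash again in a fresh tube. For particles, which typically give punctate signal, clear dye aggregates before labelling and wash donors gently at low speed. For adhering cells, add 5 to 10 mM EDTA at harvest, gate singlets and give recipients their own marker.

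If the supernatants and ice control are negative, test the block against separation by a 0.4 µm filter, since actin inhibitors can leave membrane connections intact. In Dictyostelium, latrunculin can even increase nanotubes, so if that is your combination, switch to 50 µM cytochalasin D and check live that they are gone. Should background persist, switch to a genetically encoded label and set the positive gate using recipients in conditioned medium.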